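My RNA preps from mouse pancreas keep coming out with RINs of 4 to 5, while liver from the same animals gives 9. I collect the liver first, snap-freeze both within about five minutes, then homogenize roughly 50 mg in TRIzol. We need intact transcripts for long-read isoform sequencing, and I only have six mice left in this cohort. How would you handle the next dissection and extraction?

Take the pancreas first and homogenize it immediately, using much less tissue. It is so rich in RNase that five minutes can ruin it, and your good liver RNA suggests the reagents are fine.

Work one mouse at a time, with the homogenizer ready. Aim to remove 10 to 20 mg within a minute of confirming death, without crushing it, and homogenize completely in 2 mL of ice-cold TRIzol. A colleague can collect the liver meanwhile. Snap-freeze small spare pieces, and later grind them frozen so they never thaw before lysis.

Spin out debris at 12,000 g for 10 minutes at 4 °C before adding chloroform. Take the aqueous phase conservatively and re-extract it with TRIzol and chloroform, since carried-over RNase can reactivate in water. Add RNase inhibitor to the final RNA and store aliquots at -80 °C.

Try one mouse before committing the other five, aiming for a RIN near 8 or above. From that mouse, also inject a separate piece with RNAlater until it swells, as soaking alone is slow. If that gives better RNA, use it for the rest. Before library preparation, hold an inhibitor-free aliquot at 37 °C for an hour. If its RIN drops, the prep needs another cleanup.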